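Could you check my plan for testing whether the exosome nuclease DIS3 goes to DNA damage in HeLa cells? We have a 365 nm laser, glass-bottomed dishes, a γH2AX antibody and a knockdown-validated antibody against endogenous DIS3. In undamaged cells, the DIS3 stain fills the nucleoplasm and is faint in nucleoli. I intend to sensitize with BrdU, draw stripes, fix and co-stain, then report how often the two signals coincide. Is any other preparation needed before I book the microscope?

Your plan can go ahead as it stands. Extra preparation is useful when a protein is concentrated in nucleoli, as EXOSC10 is. Bright nucleoli then make stripes hard to see, and an hour in 40 nM actinomycin D is used to release the protein beforehand. Your DIS3 already fills the nucleoplasm and is faint in nucleoli, so the drug would add nucleolar stress and a DNA intercalator for no benefit.

1. Seed the cells so that individual nuclei will be easy to target on the day. Mark the dishes or use a grid so that you can find the irradiated fields again.

2. Add 10 µM BrdU and leave it overnight to sensitize the DNA to your laser. Prepare an extra sensitized dish that will remain unirradiated.

3. Use a spare dish to find a laser setting that gives narrow γH2AX stripes without visibly injuring the nuclei. Hold that setting constant afterwards.

4. Draw a stripe across each selected nucleus, recording the position and time for each field.

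5. Return the cells to the incubator and fix them after a set interval. Thirty minutes is a reasonable starting point, and you can fix other dishes earlier to look for brief recruitment.

6. Permeabilize, block and co-stain for DIS3 and γH2AX. Include an irradiated sample stained for γH2AX alone to check that its signal does not leak into the DIS3 channel.

7. Image all dishes with the same settings, avoiding saturation. Use the unirradiated dish to judge the normal variation in both stains.

8. Identify stripes in the γH2AX channel first, then ask whether DIS3 is enriched along each one relative to the neighbouring nucleoplasm. Score 20–30 cells per preparation in three independent experiments.

For each experiment, divide the number of DIS3-positive stripes by the number of γH2AX stripes and multiply by 100. Report the three percentages with their mean.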